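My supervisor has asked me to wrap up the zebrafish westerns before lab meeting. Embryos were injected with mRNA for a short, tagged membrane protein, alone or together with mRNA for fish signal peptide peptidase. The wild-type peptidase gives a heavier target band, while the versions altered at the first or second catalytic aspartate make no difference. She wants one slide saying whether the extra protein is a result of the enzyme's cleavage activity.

I'm tempted to say yes, but each altered aspartate might also be a contact that keeps an uncleaved partner bound and safe. For now, my slide can say only that those residues matter.

Next I'll inject a PAL-motif mutant, leaving both aspartates in place, after checking that it expresses and localizes properly and cannot process a known substrate. I'll also compare how much of each peptidase co-precipitates per unit of target.

If the heavy band persists, cleavage isn't needed. If every inactive version loses it, I'll lean toward proteolysis only if they still bind.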